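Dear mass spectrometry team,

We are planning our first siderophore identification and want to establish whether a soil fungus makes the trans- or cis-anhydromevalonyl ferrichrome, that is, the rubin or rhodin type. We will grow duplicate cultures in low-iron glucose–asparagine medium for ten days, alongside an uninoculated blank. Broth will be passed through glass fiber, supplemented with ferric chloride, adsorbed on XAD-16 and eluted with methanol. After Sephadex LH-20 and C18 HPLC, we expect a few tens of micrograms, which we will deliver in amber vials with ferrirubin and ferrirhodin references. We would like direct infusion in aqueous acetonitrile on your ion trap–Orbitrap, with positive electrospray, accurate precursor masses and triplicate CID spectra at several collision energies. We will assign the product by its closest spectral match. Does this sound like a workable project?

The feature we need to preserve and detect is the geometry of the double bonds in three acyl groups. Ferrirubin and ferrirhodin otherwise share their formula and connectivity, so accurate mass can support the family assignment but cannot choose between them.

Walking through the preparation, we might worry that glass fiber sheds iron, but growth has finished by then and we are adding iron anyway. XAD-16 and LH-20 may cost some material, yet tens of micrograms is ample for electrospray. Excess ferric chloride acidifies broth and can promote photochemistry, which raises the possibility of isomerization. Still, we have no heating or strong base, and the vials are amber, so wholesale conversion seems unlikely. Sodium from glass can change fragmentation, but we can isolate the same adduct for sample and references.

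The collision gas deserves more attention. Ion trap CID heats an ion through many small collisions until something breaks. Iron holds these molecules in a tight cage, so they must accumulate considerable energy first. Meanwhile, protonation of the conjugated acyl group can lower the barrier to rotation around its double bond. The two isomers may therefore interconvert, or reach a common intermediate, before fragmenting. The measurement itself could erase the difference we want to read.

Even if geometry survives, we expect largely the same fragment masses, with differences mainly in intensity. Several collision energies might expose a reproducible difference, and the references would reveal that, but we cannot count on it. A closest match always names a winner, even when noise decides it. Direct infusion would also blend any unresolved mixture into one spectrum.

I am fairly confident that spectral matching alone risks an arbitrary assignment, although the project is workable with one change. We should assign geometry by chromatography, first establishing C18 conditions that resolve the two references, then co-injecting the fungal product with each. That compares their shapes before ion activation, uses little material, and leaves accurate mass and CID to confirm the scaffold.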